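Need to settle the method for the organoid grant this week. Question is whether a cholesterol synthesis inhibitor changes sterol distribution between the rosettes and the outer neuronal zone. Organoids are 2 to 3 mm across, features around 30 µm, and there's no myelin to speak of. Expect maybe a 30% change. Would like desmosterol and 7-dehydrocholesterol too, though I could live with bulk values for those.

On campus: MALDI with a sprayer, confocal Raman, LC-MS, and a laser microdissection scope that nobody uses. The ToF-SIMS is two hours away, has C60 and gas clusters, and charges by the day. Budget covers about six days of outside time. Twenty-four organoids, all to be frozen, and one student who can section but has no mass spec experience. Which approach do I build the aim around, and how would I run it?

Build the aim around laser microdissection and LC-MS. You're comparing two identifiable zones, and internal standards make a 30% change measurable. Chromatography also separates desmosterol from 7-dehydrocholesterol, isomers that ordinary MALDI and ToF-SIMS can't reliably distinguish.

- Use twelve treated and twelve control organoids, balanced across batches, and practise on spares.
- Freeze them unfixed in carboxymethylcellulose and cut 20 µm sections onto membrane slides. Stain neighbours for SOX2 and MAP2 as guides, keeping ethanol and xylene away from the sections you collect.
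- Pool roughly 0.1 to 0.2 mm² per zone per organoid, adjusting after a pilot. Save whole sections for bulk precursor values in case the pools fall short.
- Extract with deuterated standards and BHT under dim light, since 7-dehydrocholesterol oxidises readily. Have the LC-MS staff run targeted APCI, or derivatise for more sensitivity.
- Normalise to dissected area, cross-check against phospholipid because cell density differs, and compare zone ratios with each organoid as one replicate.

This week, check that the microdissection scope cuts and collects, and ask the facility about detection limits.

For supporting images, budget two or three ToF-SIMS days, remembering that matrix effects could mimic your change. Ask for water clusters, since Ar/CO2 clusters can nearly miss cholesterol in grey matter and your organoids may behave similarly. Failing that, C60 may give more m/z 369 from dried sections in positive mode, but it can miss it too, so compare beams on a spare first. If dissection fails, use MALDI with on-tissue derivatisation and a sprayed deuterated standard. Raman is unlikely to be sensitive enough without myelin.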